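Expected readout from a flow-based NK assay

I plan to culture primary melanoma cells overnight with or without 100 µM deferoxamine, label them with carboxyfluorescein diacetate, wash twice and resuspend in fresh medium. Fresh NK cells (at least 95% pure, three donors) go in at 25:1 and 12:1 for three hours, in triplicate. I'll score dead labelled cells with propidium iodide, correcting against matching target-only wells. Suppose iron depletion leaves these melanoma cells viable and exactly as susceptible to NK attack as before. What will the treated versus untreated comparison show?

The first thing I'd trace is the deferoxamine, because any that reached the NK cells could conceivably alter their killing. However, it is water-soluble, and labelling, two washes and resuspension should dilute it roughly a thousandfold or more, to about 100 nM or below. What remains inside the targets occupies a tiny volume relative to the well. Affecting fresh NK cells, which kill with preformed granules, would probably take many micromolar and longer than three hours, so carryover is not a credible problem.

The label does more than mark cells. Carboxyfluorescein is not covalently retained, so it leaks slowly from live targets and faster from dead ones, which can slip out of your gate and lower apparent killing. To create a treatment difference, though, deferoxamine would have to change loading or retention substantially. It doesn't target the esterases, and iron quenching is chiefly a concern with chelating dyes such as calcein. Gate generously enough to include dim, propidium-positive targets.

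Harvesting and spinning may damage some cells or trim surface ligands, but both arms get the same handling, and your matched target-only wells correct for background death. Fresh medium may restore some iron, which doesn't matter if susceptibility is unchanged. Propidium iodide simply enters damaged cells in either arm.

You should therefore see essentially the same corrected killing in treated and untreated targets within each donor, generally higher at 25:1 than at 12:1. Donors may differ considerably in absolute killing, but there should be no consistent deferoxamine shift.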